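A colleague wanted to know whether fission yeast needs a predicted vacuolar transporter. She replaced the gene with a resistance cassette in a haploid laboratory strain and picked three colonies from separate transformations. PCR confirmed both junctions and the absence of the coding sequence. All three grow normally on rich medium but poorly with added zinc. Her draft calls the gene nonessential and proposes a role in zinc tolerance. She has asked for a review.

Report the gene as dispensable on rich medium, and confirm the zinc phenotype by restoring the gene. Matching knockouts can mislead when the parent is a heterozygous diploid, because editing or selection for survival can leave every clone homozygous across much of a chromosome. That case calls for comparing whole genomes with the parent and control edits. Her strain is haploid, so it had no heterozygosity to lose. Separate transformants with verified deletions are appropriate evidence here, subject to the ordinary cautions about suppressors and aneuploidy. Her interpretation stands.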